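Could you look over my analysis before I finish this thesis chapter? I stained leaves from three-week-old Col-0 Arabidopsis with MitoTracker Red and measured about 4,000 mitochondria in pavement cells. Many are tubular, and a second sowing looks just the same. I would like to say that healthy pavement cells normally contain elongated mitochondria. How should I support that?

Hold that claim until you have measured unstained plants expressing a matrix-targeted fluorescent protein. MitoTracker Red can exaggerate elongation, and a second sowing would simply repeat the error.

Grow the reporter plants under your usual lighting, image the same cell type, and average the per-plant median lengths. Use that as your baseline, confirming it with an outer membrane reporter. The evidence is too thin to supply a correction factor for your existing numbers, so present them as measurements of stained organelles that may overstate native length.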